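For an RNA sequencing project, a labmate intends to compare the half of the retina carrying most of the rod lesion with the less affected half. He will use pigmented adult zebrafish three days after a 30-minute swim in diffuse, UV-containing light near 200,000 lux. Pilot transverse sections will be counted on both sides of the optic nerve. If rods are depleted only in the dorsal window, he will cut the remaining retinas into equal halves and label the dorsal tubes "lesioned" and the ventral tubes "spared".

This plan would put most of the rod lesion in the tubes marked "spared". The nerve lies within the ventral half, so the pilot counts and the dissection use different dividers. With this exposure, rod loss appears only dorsal to the nerve, but the central band extends about threefold farther ventrally than dorsally from the arc midpoint.

The pilot should supply a map. He should trace each section's whole arc, mark half its length, and find the borders within which rhodopsin in situ signal has fallen by at least 50%. The distance from the midpoint to each border, as a percentage of the half arc, tells him where the band sits relative to his cut.

He should map cone subtypes individually as well. The broad UV cone lesion is mainly dorsal, so the half with less rod damage is no uninjured control. Ventral samples will also include spared far ventral tissue.

My recommendation is to cut at the arc midpoint, label the tubes by position, and assign their damage status from the subtype maps.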